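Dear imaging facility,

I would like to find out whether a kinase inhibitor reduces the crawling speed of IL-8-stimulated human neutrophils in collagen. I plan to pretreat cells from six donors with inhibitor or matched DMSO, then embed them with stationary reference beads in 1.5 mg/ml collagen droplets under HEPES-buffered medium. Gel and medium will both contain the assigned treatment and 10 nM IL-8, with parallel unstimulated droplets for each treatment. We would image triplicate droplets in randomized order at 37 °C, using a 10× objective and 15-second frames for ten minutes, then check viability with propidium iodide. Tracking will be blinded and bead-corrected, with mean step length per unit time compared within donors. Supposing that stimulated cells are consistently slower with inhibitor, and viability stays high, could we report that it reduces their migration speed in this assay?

Tracking by step length works best when cells move farther between frames than the error in locating them, yet not so far that their identities become confused. At a rough speed of 5 to 15 µm per minute, stimulated neutrophils would travel about 1 to 4 µm per frame. That should be measurable at 10× and is less than a cell diameter. Ten minutes provides about forty steps per cell. Centroid jitter adds apparent movement, especially in slow cells, so it would tend to shrink a true difference.

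A collagen droplet is also less stable than the flat surfaces on which tracking is simplest. It can drift or deform, and cells can move vertically. Your embedded beads correct for bulk movement, while neutrophils pull only weakly on collagen over such a short recording. Tracking in projection underestimates three-dimensional speed, but with uniform IL-8 and matching gels, there is little reason to expect that bias to differ between treatments.

Exposure could mislead if the inhibitor washed out or IL-8 had to diffuse inward during imaging. Having both in the gel and the medium removes those concerns. Neutrophils do age and adapt to chemokine, but randomized imaging order keeps elapsed time from consistently favouring one treatment, and HEPES limits pH drift. Propidium iodide misses early apoptosis, although high viability in a short assay makes gross toxicity an unlikely explanation.

Lastly, a lower mean could reflect more pauses, fewer motile cells or slower continuous crawling. Each is a reduction in average migration speed as you define it. Your unstimulated droplets will help show whether basal movement is affected too, and you are not claiming an effect on directional chemotaxis or proving which kinase is responsible.

None of these risks seems likely to produce a consistent false slowing within donors, so I would go ahead as planned. Given those results, I am fairly confident you could report that the inhibitor reduces the migration speed of IL-8-stimulated neutrophils in this assay.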